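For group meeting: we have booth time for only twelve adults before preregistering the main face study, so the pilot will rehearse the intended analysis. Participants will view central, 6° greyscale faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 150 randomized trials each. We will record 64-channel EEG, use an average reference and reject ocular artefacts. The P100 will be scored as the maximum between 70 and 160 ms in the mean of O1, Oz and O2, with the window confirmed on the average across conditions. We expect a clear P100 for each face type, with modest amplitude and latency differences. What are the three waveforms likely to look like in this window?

Matching luminance and contrast removes two obvious sources of P100 differences, and 150 trials in each of twelve adults should resolve the main deflections. The average reference alters amplitudes but should preserve a focal occipital response.

Filtering, however, changes which early cortical responses are driven, as well as which facial information survives. Coarse patterns favour a positivity near 100 ms. Fine, centrally presented patterns favour a negativity from early visual cortex, largest near the occipital midline, which tends to become more prominent and later as spatial frequency rises. Above 6 cycles/degree, it can peak around 90–120 ms, just where the P100 is expected. Contrast matching should reinforce it by boosting fine detail that is weak in natural faces. O1, Oz and O2 lie over this response, so their mean could be negative even while a lateral P100 persists.

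The scoring rule would conceal this, because a maximum always exists. It might select a window edge, noise or a later rebound, which would then be reported as a small or delayed P100. Confirming the window on the average across conditions offers little protection, since two positive waveforms can outweigh one negative waveform.

Low-pass faces should therefore give a clear positivity around 100–120 ms. Unfiltered faces should give a similar peak, perhaps after a small negative dip. High-pass faces are likely to give a negative deflection near 100 ms, possibly followed by a positive-going rebound around 130–160 ms, and may have no comparable P100 at these electrodes. Findings are mixed, however, and labs disagree on the polarity, size and timing of the high-pass response.

The pilot should be used to inspect each condition's waveform and scalp map before the scoring rule is fixed. If the negativity appears, the preregistration should replace the common maximum with fixed-window mean amplitudes that treat the midline negativity and lateral P100 separately.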